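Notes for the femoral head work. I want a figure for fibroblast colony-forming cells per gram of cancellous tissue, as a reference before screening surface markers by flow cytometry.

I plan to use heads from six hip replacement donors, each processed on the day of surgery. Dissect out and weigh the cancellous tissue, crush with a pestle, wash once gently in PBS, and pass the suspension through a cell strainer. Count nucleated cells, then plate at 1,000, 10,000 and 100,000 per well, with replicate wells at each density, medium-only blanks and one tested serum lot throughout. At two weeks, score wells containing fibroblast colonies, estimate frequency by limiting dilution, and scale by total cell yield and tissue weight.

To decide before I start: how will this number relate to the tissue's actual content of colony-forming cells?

The main question is where these cells sit when you strain the suspension. Haematopoietic cells are loosely held and rinse out readily, but many fibroblast colony-forming cells are anchored along trabecular surfaces and around vessels, within matrix and fatty stroma. Crushing exposes those surfaces without cutting the attachments, so after one gentle PBS wash, much of the population will stay with the fragments and be discarded on the strainer.

For that loss to be tolerable, the wash would have to release most of the colony-forming cells. That is unlikely, particularly in fatty marrow from older hip replacement donors. As a rough expectation, the retained pool will be several times the released one, and could be tenfold or more. Scaling by cell yield and weight cannot recover cells that never entered the suspension, and your blanks and dilution series will look normal regardless.

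A second concern is that not every capable cell forms a colony in culture, especially in sparse wells. Your tested serum lot helps, and you can check whether the three densities fit a single-hit model. I would treat this as a limit of the assay's definition and probably secondary to the extraction loss.

Your number will therefore substantially underestimate the tissue's content, probably severalfold or more, and by a factor that varies with donor and crushing. It measures mechanically released colony-forming cells per gram. Before starting, add a collagenase digestion of the washed fragments and strainer residue, for roughly three to four hours at 37°C. Assay the wash and digest separately, adding lower plating densities such as 100 and 300 cells for the richer digest, then sum their yields per gram of starting tissue. A second digest will show whether recovery is levelling off. Use the same preparation for flow cytometry, checking that your epitopes survive the enzyme, or you will be screening a minority that may be unrepresentative.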